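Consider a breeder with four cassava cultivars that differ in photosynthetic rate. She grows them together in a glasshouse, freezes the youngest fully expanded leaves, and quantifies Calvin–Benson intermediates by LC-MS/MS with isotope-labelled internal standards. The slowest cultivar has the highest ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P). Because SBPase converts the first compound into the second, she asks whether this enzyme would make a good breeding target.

A substrate-to-product ratio describes an enzyme only if the molecules counted belong to its pathway. In cassava, roughly half of the SBP signal may fail this condition, doubling the ratio. The excess could be an inactive pool or another compound with the same retention, mass and fragments. Internal standards expose neither, so the breeder must find out how much of the peak receives newly fixed carbon.

1. Label all four cultivars. Supply humidified air containing ¹³CO₂ at ambient concentration, holding light and temperature at growth values. Whether the bias varies among cultivars is untested, so it cannot be assumed to cancel.
2. Freeze-clamp a series of samples from ten seconds to sixty minutes without shading the leaf. Collect unlabelled controls as well.
3. Measure every isotopologue of SBP, S7P and neighbouring intermediates, and correct for natural abundance. Enrichment is E = Σ(i × mᵢ)/n, where mᵢ is the fraction with i labelled carbons and n is the carbon number, seven for both compounds.
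4. Inspect the plateaus, which decide the matter. Expect most intermediates to reach about three-quarters enrichment or more. If SBP joins them, use its total. If it stalls well below its own product, part of the signal lies outside the cycle. If all are low, examine gas delivery and photosynthesis.
5. Estimate each active fraction as f ≈ 1 − m₀ at the plateau. This should roughly equal E divided by the enrichment of well-labelled intermediates.
6. Report (SBP × f_SBP)/(S7P × f_S7P) beside the raw ratio. This is a reasoned estimate, which assumes that active molecules are completely replaced while the others remain unlabelled.
7. Analyse whole profiles with and without SBP, retaining conclusions common to both. Use leaves harvested under comparably limiting light, and compare normalisation by fresh weight, chlorophyll, protein and share of measured carbon. None of these repairs the ratio, because the divisor cancels.

If the slow cultivar still stands out, its enzyme balance may differ. Showing that SBPase controls flux requires altering its activity and measuring assimilation.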